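Feed a maize leaf heavy carbon dioxide, and most photosynthetic intermediates soon carry the label, while much of its apparent sedoheptulose bisphosphate never does. That portion, possibly a separate pool or another compound, lies outside the cycle. Pure standards cannot help, since calibration doesn't establish what a real sample's signal contains.

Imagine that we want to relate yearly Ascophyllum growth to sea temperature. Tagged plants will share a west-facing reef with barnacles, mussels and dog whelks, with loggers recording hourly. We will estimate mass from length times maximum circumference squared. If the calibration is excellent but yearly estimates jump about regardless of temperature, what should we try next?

Ask what else the reading includes. A second contributor raises an estimate, and a fluctuating one invents changes.

| Leaf | Reef |
|---|---|
| Whole signal | Maximum girth |
| Active pool | Shoots |
| Unlabelled portion | Trapped mussels |
| Pure standards | Cleaned calibration plants |

Settlement years will read high and could hide a temperature effect. Labelling can apportion the leaf signal, but sorting out a canopy means breaking shoots joined by byssus threads.

Next, therefore, move the tape to 2–3 cm above the holdfast and note fouling at each visit. Recalibrate log mass against log(length × basal circumference) using about 200 plants outside the plots. Expect a poorer fit, but if mussels caused the jumps, plot totals should become steadier.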